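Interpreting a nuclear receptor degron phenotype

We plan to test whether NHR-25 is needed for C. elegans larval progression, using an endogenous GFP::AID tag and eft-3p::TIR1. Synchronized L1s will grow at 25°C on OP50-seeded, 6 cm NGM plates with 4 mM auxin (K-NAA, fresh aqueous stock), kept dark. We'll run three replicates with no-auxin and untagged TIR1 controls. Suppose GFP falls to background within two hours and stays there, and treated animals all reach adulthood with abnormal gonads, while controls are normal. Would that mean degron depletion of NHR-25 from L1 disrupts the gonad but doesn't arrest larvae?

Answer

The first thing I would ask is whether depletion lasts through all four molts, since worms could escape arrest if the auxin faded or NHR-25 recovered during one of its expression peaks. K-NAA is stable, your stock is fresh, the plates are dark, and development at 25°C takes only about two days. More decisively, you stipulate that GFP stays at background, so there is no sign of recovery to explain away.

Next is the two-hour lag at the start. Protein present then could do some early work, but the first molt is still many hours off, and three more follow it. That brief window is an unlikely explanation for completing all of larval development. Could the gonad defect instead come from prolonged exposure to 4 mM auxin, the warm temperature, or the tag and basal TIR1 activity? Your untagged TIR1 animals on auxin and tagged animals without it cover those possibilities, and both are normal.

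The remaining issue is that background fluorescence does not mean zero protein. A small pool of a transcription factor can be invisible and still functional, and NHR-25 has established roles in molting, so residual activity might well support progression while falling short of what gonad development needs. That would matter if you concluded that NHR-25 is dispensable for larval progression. Even your narrower sentence contains a negative result, so I would ask whether it belongs to the depletion or to the way you induced it. Every treated animal gets K-NAA. If function can vary below the detection limit, loss of GFP cannot guarantee that another auxin would give the same phenotype.

Whether it actually differs can't be worked out from your design, and the answer rests on limited experimental evidence. NHR-25 degron larvae that all escape arrest on 4 mM K-NAA can mostly arrest on 4 mM IAA, while gonad defects appear on both and untagged animals develop normally. This is unexplained, and labs disagree about how interchangeable the two are.

I would therefore accept the gonad defect and treat the absence of arrest as possibly dependent on auxin form. Run a small comparison of both auxins at 4 mM, including your untagged strain, and score the stage reached. IAA usually comes from an ethanol stock, so give its control plates the same final ethanol concentration. If the outcomes differ, report each by compound.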